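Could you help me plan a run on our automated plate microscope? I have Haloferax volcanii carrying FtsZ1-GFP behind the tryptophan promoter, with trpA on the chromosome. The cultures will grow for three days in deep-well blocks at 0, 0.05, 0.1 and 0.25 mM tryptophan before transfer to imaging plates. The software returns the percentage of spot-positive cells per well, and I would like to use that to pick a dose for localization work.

That percentage may hardly change across your doses. The promoter leaks in stationary phase, and a little stable, polymerizing protein probably suffices for a spot. Expect several small spots per uninduced cell, but one large focus, about ten times brighter, at 0.25 mM.

Start from tryptophan-free precultures and add plasmid-free wells. Turn off automatic exposure, and choose one setting that covers at least a tenfold range without saturation. Have the software export spot number, area and intensity, with rings classed separately. Also plot each cell's mean pixel value minus background on a logarithmic axis.

Then add the step that should decide your dose. Dilute each well into fresh medium at its own tryptophan concentration, and image at 0, 6, 12 and 18 hours. Spots caused by leakage should clear by about 12 hours. Bright single foci that remain are probably aggregates, although that interpretation lacks biochemical confirmation. Wherever they persist, lower the dose or begin induction only at dilution. Use uninduced wells regrown for 12 to 18 hours as your baseline.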